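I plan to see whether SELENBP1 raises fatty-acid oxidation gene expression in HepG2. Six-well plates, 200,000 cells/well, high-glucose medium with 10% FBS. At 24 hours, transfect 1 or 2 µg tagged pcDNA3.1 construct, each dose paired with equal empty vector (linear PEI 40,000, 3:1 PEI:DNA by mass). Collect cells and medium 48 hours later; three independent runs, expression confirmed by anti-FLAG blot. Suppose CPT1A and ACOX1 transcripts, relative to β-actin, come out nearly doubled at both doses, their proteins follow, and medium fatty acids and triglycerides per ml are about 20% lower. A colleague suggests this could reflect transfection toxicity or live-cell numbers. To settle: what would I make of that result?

I first wonder whether toxicity could produce this pattern. PEI stresses cells, but each dose has its matched vector control, so SELENBP1 itself would have to add the damage. It might slow growth modestly, yet cell number divides out of transcripts normalized to β-actin. To fake a doubling, actin would have to halve per cell, with the proteins similarly distorted. That seems unlikely, and I'd expect a toxic effect to grow with dose.

Per-ml lipid assays were built for plasma, and applying them to cultures assumes measurable concentrations and comparable cell numbers. Here serum supplies much of the lipid, while HepG2 cells consume fatty acids and secrete triglyceride rather poorly. Fewer live cells could trim triglyceride secretion, but should leave more fatty acid behind. Cell loss therefore explains a fall in both poorly.

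I'd read the result as SELENBP1 raising CPT1A and ACOX1 expression in HepG2, with the response perhaps already at a plateau by 1 µg. Total protein from the blot lysates would give my colleague a ready comparison of cell mass. The lower medium lipids fit greater fatty-acid use, although I'd need a flux measurement, such as labelled palmitate oxidation, to claim that oxidation itself increased.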